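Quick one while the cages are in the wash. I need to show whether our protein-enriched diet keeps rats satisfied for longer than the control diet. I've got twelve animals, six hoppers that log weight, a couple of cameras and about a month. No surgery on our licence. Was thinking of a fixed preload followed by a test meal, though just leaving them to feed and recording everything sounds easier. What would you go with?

I'd use the fixed preload, then time their next spontaneous meal, which directly tests "longer". Free feeding lets meal size and leftover gut contents vary too. You'd need to compare pauses at matched, modelled fullness, which is uncertain when diets may empty at different rates.

Run a counterbalanced crossover in two squads of six. Spend a week accustoming them to both diets and the routine. On test days, remove food for the last three or four hours of light, then give about 10 kcal of either diet at lights-off, matched for energy density. Allow 15 minutes, shrinking the portion during training until everyone finishes, then open the chow hoppers.

Test each rat three times per diet, alternating squads daily. Compare latency to the first meal of at least 0.3 g within rats, with one, two and four hour intakes as backup. Check protein preloads are eaten readily, since dislike can mimic fullness.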